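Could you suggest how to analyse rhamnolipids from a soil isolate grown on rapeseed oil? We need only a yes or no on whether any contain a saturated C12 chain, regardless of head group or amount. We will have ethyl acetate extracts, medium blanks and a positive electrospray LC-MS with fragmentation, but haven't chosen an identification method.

You will be inferring structures after an energetic step, and these can generate forms that weren't in the sample. Heated fluorine labelling, for example, can flip an amino acid ester's handedness, probably through the action of base. With rhamnolipids, electrospray can apparently add a rhamnose as well as strip one, so a weak coeluting di-rhamnolipid ion may come from a mono-rhamnolipid.

That may well happen in your run, but it misleads only when sugars or congeners are being counted. Moving rhamnose leaves the lipid chains as they were, and cannot turn your no into a yes.

Use ordinary C18 LC-MS/MS. Select rhamnolipid ions absent from the blanks and assign their chains from the fragments. A loss of 170.131 Da marks a terminal saturated C10 unit, and 198.162 Da the C12 equivalent, with the other chain following by difference. Report whether C12 was detected.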